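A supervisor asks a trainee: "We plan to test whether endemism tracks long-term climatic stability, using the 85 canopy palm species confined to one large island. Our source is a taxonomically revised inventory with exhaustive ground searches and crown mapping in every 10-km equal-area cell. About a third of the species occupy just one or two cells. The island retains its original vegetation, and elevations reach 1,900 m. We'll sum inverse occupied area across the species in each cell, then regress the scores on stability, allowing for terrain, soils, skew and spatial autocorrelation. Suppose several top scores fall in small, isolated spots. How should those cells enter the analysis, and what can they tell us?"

I'd first ask whether those peaks could be artifacts. Inverse-range scores are vulnerable to patchy collecting, which makes species look rarer than they are and puts hotspots wherever botanists went. Here, though, every cell was searched exhaustively, with crown mapping of conspicuous plants. The taxonomic revision addresses spurious species, equal-area cells make ranges comparable, and because all 85 species are confined to the island, no range is truncated by the study boundary. Intact vegetation also rules out remnants left by clearing.

Next is whether the index exaggerates them. A species confined to one cell contributes 1, while one occupying a hundred cells contributes 0.01 to each, so a few narrow endemics can create a sharp peak. But that is the quantity you set out to measure, and with roughly 28 species in just one or two cells, isolated peaks are expected. Dropping, capping or smoothing them would remove much of the signal. Your model already allows for the resulting skew and for dependence between neighboring cells.

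Could they reflect mountains or unusual substrates instead of stability? They could, particularly with 1,900 m of relief, but terrain and soils are in the regression for that reason. A peak in an unstable area would be a legitimate observation against the hypothesis, just as one in a stable area would count in its favor.

I would therefore keep those cells at their calculated scores, on the same footing as all the others, and run the analysis as planned. They identify real concentrations of range-restricted canopy palms at the 10-km scale and help test whether such concentrations are associated with stable climate, although the scores alone cannot say whether the species arose there or survived there. With this inventory, there is little risk that the peaks are artifacts.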